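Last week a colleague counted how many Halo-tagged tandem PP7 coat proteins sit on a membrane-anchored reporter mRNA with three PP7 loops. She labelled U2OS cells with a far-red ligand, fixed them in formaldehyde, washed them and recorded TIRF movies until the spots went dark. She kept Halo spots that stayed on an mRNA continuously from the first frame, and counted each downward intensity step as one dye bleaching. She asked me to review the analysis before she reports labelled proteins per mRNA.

In living cells, PP7 coat protein leaves a loop within seconds despite its nanomolar affinity, and another molecule takes its place. A lost signal there usually means dissociation, so one needs sub-second frames for dwell and a count of qualifying visits for tethering. Her cells, however, were fixed. The protein is crosslinked in place and cannot exchange, so requiring continuous colocalisation is appropriate and downward steps can be read as bleaching. Her analysis stands. She should count the steps in each spot and report their distribution as labelled proteins per mRNA at fixation.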